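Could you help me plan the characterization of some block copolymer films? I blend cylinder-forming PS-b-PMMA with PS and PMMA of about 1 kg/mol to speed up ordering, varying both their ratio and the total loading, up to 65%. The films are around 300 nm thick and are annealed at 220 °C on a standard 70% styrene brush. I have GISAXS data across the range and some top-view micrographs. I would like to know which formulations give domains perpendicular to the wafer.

Your best candidates are the lamellar blends. Although that brush makes neat cylinders perpendicular, expect your well-ordered cylinders to lie flat. Short chains probably accumulate at the substrate and change the preferred arrangement, and faster ordering does nothing in itself to stand domains up.

1. Estimate each morphology. Total PS is (1 − h)f + hs, where h is the homopolymer mass fraction, f is the copolymer's PS fraction and s is that of the added mixture. For a copolymer near 67 kg/mol, expect lamellae below a boundary of roughly 45–60% PS, depending on the additive ratio.

2. Sort by loading. Below about h = 0.2, expect poorly ordered, randomly oriented cylinders. Aim for 0.5–0.6. Disorder sets in around 0.65, or nearer 0.5 with PMMA alone and 0.7 with PS-rich additions.

3. Most importantly, ask which homopolymer each orientation keeps off the substrate, how plentiful it is, and whether the brush compensates. Flat cylinders exclude some PMMA but gain PS contact with a PS-rich surface. Flat lamellae exclude far more PMMA, so mostly vertical lamellae should win, though some compositions may be mixed.

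4. Establish the primary peak q* by following it from your lowest loading. Brightness alone will not identify it.

5. Assign orientations. A dominant in-plane peak near (√3/2)q* indicates horizontal cylinders and mimics about 15% swelling. In-plane peaks at integer multiples of q* without a ring indicate vertical lamellae. A ring means randomly oriented material, and horizontal lamellae can hide behind the beamstop.

6. Image cross-sections to see whether the domains reach the brush. Hexagonal dots on top of a PS-rich blend could be spheres.

This guidance rests on one copolymer, brush and thickness, and the enrichment is inferred. If you move to longer homopolymers, much thinner films or another brush, determine orientation afresh with the actual blend.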